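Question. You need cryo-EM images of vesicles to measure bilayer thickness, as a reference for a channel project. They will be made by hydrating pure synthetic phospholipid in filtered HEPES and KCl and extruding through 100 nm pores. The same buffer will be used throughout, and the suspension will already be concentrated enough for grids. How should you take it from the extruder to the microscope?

Model answer. Osmotic distortion is the familiar worry, but the buffer is identical inside and outside.

The task resembles others in which large particles are imaged along with everything else in their tube, where unseen smaller components can weaken contrast. Vesicles purified from cells by affinity can suffer in this way, probably from residual proteins, fragments and the releasing protease, and benefit from a sizing column.

That requires a source of such components. This suspension contains only pure lipid and buffer, and has never met a lysate or an enzyme, so that background is absent. Freeze it directly. Apply about 2.5 µl to a glow-discharged holey carbon grid at high humidity, blot and plunge into liquid ethane. Screen the support and blot time for thin ice containing plenty of vesicles.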